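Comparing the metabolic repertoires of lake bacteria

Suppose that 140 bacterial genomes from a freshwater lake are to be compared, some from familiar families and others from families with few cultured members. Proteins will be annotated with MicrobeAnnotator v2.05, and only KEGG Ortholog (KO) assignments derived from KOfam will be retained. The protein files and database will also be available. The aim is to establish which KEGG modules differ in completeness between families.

Begin by listing every KO that has no bit score threshold in the KOfam release used, and match the assignments against that list. These profiles are built from very few sequences, and MicrobeAnnotator v2.05 accepts their hits without a score filter. Many have e-values above 1. Retaining only KOfam assignments therefore leaves poor evidence in the table, raising scores in about one module in eight. Counts of near-complete modules barely move, although one bad hit can complete a module that requires a single KO.

If there are no matches, nothing needs removing. Otherwise, inspect their e-values and delete the calls. Recalculate completeness using each protein's accepted hit with the lowest e-value. Deletion also discards any true members of these families, so record modules that change as unresolved.

Where a deleted KO is essential to the question, score its profile against its own training sequences and restore only hits that reach the lowest of those scores. Anvi'o provides this option. Very few calls return, and their accuracy has not been established.

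Next, turn to profiles that do have thresholds. Keep their passing hits. For each unannotated protein, collect hits from unfiltered search results with an e-value of at most 1e-5 and a bit score of at least half the threshold. Assign a KO when every qualifying hit names the same one. Abandoning that condition adds far more uncorroborated calls than corroborated ones. The cutoffs work, though they are not known to be the best.

Rescue yields roughly 13% more annotated genes and raises completeness most often in poorly studied families, which matters for this collection. The additions are less well supported than standard calls, so keep them identifiable.

Finally, recompute the modules and compare families. Report a difference that hinges on a short module or a recovered call only after examining reference alignments, conserved domains and neighboring genes.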